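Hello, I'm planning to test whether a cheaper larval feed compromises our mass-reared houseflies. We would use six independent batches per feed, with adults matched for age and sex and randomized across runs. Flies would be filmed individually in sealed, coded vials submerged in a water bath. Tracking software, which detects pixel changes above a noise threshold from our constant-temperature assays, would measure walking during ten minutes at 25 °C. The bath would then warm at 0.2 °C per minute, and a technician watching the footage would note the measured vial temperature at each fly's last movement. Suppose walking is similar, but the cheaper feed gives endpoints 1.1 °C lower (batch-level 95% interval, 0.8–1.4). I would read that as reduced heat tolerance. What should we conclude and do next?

Let's ask how those flies could stop moving 1.1 °C earlier while tolerating heat equally well. Suppose the cheaper feed made them smaller or more sluggish. Their last feeble movements might slip under a pixel threshold, especially one set at constant temperature and then used in a warming bath. But your software only measures walking at 25 °C. The endpoint comes from a person watching coded vials, so neither that threshold nor knowledge of the feed should create the difference.

Might they simply choose to sit still sooner? Similar walking argues against general lethargy, although it cannot guarantee identical behaviour when hot. More helpfully, I know that flies approaching heat coma typically become agitated, fall and twitch. A technician scoring the very last movement sees those involuntary movements too, so quiet resting is an unlikely explanation.

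Smaller flies could also warm faster, but a housefly follows its surroundings within roughly a minute or two. At 0.2 °C per minute, your gap would require a difference in lag of five and a half minutes. You also measure vial temperature, which removes the lag behind the bath.

What about spending around a hundred minutes sealed in? One fly in an ordinary vial should have ample oxygen. Lower water or energy reserves might contribute to earlier collapse, but with identical exposure that would be a way the feed reduces tolerance of this challenge. It limits how far you extrapolate the exact number without overturning the comparison.

Finally, one bad batch or run is a poor explanation when you have six independent batches per feed, matched adults, randomized runs and a batch-level interval well clear of zero.

None of these alternatives holds up well, so I would run it as designed and be fairly confident in your reading. Given that result, report that the cheaper feed lowers heat tolerance under this ramp by about 1.1 °C, plausibly 0.8 to 1.4, with no evident change in baseline walking, and weigh that cost against the saving when choosing the feed.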